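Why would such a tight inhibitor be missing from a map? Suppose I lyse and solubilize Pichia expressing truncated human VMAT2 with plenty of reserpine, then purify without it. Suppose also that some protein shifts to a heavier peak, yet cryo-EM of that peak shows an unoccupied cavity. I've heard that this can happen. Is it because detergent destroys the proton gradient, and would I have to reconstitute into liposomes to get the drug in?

You don't need liposomes. That heavy peak is VMAT2 associated with host cytochrome c oxidase, rather than a transporter oligomer. It comes out empty and lumen-facing after your protocol, yet binds newly added reserpine in detergent and gives a cytoplasm-open structure. A gradient normally stimulates binding, but it isn't required here.

Why the site is empty remains unresolved. The drug may load poorly in the extract, it may leave during purification, or the oxidase may favor transporters that have none. That last possibility is why you can't assume the lighter peak is empty too. How reserpine encourages the association is also unexplained.

Reports from different labs conflict, so assay your own peaks by radiolabel or LC-MS, both before and after adding more drug. Separate off free reserpine, correct for micelle uptake with a competitor, and express the result per transporter.

You can act without knowing the cause. Keep the early additions to get the larger particle, then give the purified complex 100 µM reserpine for 2 hours on ice before making grids.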